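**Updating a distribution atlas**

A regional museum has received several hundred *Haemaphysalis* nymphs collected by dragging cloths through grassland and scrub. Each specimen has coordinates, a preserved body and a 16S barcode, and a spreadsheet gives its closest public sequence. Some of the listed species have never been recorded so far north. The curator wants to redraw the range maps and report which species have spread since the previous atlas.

Most people would first discard weak matches and plot the remaining names. However, a single misnamed reference can match a resident tick perfectly and create an apparent range expansion at every site where that tick lives. Filtering by identity leaves this error untouched.

Begin instead with a regional checklist, including synonyms and plausible newcomers. Establish which species have 16S references, since an unrepresented resident can only match something bearing another name. Assemble several independently identified sequences for each, using museum vouchers to supply missing species.

Next, align only the barcoded stretch of the references and nymphs, and estimate a bootstrapped maximum-likelihood tree. Look hardest at the records behind the northern points, even if they are whole mitogenomes. Any that lie among another species or far from their namesakes should be set aside until verified. Some may be real lineages.

Reassign the nymphs against the retained references, and support new localities with morphology and COI, adding nuclear markers where species share mitochondria. Map disagreements as provisional, keep those specimens, and infer spread only from confirmed records.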